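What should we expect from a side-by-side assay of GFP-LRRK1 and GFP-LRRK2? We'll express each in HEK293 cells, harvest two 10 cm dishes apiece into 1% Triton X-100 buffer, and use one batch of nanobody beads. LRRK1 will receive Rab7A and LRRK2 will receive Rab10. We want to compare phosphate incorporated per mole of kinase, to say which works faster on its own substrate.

Your comparison assumes that identical handling is equally harmless to both proteins. Even close relatives can differ in what they tolerate during extraction, and then a ranking of speed partly becomes a ranking of who withstood the buffer. Equal yields won't reveal this.

Triton is routine for LRRK2, but LRRK1 isolated in it has low activity even though it is captured well. Perhaps an active multimer comes apart, although the mechanism isn't established. I can't tell you which kinase is really faster, but your LRRK1 figure will be too low, and you might wrongly call it a feeble enzyme.

Prepare LRRK1 in 0.3% CHAPS, with no Triton during washing. This, or 1% digitonin, gives activity closer to that of recombinant LRRK1, which you should include as a standard. Don't assume that LRRK2 has the same preference: pilot both kinases in both Triton and CHAPS. Expect CHAPS lysates to contain about half as much Rab7A, so their raw bands can't be compared with those from Triton. Base the choice on activity per mole of captured kinase.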